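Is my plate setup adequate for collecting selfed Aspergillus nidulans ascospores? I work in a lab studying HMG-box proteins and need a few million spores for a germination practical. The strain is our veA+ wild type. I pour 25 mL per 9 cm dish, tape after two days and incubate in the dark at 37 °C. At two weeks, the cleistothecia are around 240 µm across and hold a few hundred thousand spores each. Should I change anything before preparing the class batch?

Your setup is fine. Taping becomes a problem with mutants that respond abnormally to aeration, notably hmbB deletion strains. Those make tiny, nearly barren cleistothecia on taped or ordinary unsealed plates, and need deep, unsealed agar, 40–45 mL per dish, to form a few normal-sized ones at the colony edge. Their spores also take four to six weeks to become abundant, losing viability along the way.

You are growing wild type, which fruits whether sealed or not. Your measurements also fall within its usual range of about 180–300 µm and 100,000 to a million spores per body, so you have no reason to pour deeper plates or wait longer.

Keep the same volume, tape on day two and harvest as before. Pick a couple of dozen mature cleistothecia, roll them on firm agar to remove conidia and Hülle cells, and crush them in sterile water. Count the suspension with a haemocytometer and plate a few hundred spores ahead of the class. Percentage viability is 100 × colonies / ascospores plated, and something near 30% is reasonable. Use your own figure to set the students' dilutions.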